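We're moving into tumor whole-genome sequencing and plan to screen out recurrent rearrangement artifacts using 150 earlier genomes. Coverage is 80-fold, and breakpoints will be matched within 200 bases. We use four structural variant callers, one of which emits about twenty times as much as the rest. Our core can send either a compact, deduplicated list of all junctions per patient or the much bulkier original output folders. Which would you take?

Consider what deduplication throws away when contributors are so lopsided. An event claimed by one becomes indistinguishable from an event seen by all, so one contributor's recurring errors can pass for a widely observed background.

With RNA fusion callers, this can give a real driver such a high apparent frequency that the filter deletes it despite several callers' support. Your high-output program might do likewise to a real rearrangement. For DNA that is only a suspicion, and matching by breakpoint may make such collisions rarer than matching by gene pair. To find out, look up confirmed rearrangements in the earlier genomes, caller by caller, and see whether one program alone makes any look common.

Take the original folders, which allow that check and let you filter on agreement before frequency. Keep each junction's supporting callers in both old and new genomes. Try two of four as a starting rule, tune it on confirmed events, and count an earlier patient only when that rule is met. Set the frequency cutoff well above your commonest true event, then test with each confirmed patient left out. Event types that few of your callers can detect need separate review, since they can't collect the votes.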